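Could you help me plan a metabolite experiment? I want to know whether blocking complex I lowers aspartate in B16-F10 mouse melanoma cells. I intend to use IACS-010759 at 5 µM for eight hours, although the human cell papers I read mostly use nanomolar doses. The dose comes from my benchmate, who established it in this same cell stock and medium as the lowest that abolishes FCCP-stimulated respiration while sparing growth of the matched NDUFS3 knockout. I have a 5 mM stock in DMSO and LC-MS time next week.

Go ahead with 5 µM. A borrowed complex I inhibitor dose becomes unreliable when it crosses into a different model, particularly from human to mouse cells, or when it rests only on slower growth or basal respiration. Your benchmate set this one against maximal respiration in your own cells and medium, and checked specificity in the knockout. There is no reason to titrate again or to lower it to match the human papers.

1. Seed six-well plates in the usual medium so that the cells will be about 70% confluent at harvest. Allow three extraction wells per condition, plus parallel wells for counting.

2. The next day, dilute your stock 1:1,000 into fresh, warm medium, giving 5 µM drug and 0.1% DMSO. Prepare control medium with 0.1% DMSO alone. Keep the formulation unchanged, since pyruvate availability affects how well inhibited cells maintain aspartate.

3. Apply the media and incubate for eight hours. Put both conditions on each plate, and stagger the plates so that exposure times match.

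4. Count the parallel wells at harvest, so that a difference in cell number is not read as a difference in metabolism.

5. Rinse the extraction wells quickly with ice-cold saline. Add cold 80% methanol containing isotope-labelled aspartate as an internal standard, and scrape. Process a cell-free well as a blank.

6. Centrifuge in the cold and store the supernatants at −80 °C. Run them in random order, with a pooled sample at intervals to reveal drift.

7. Divide each aspartate peak area by its internal standard area, subtract the blank ratio, and divide by cell number. Express treated values relative to vehicle.

8. Perform the experiment on three separate days, treating each day as one replicate, and report the ratio with its confidence interval.

You can read a reproducible fall as the response to complex I blockade in this medium.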